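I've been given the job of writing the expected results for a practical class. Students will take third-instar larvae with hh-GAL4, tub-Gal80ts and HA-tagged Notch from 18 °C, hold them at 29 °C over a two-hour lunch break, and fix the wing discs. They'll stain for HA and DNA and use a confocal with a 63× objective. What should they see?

My first impulse is to scale down the overnight result and write "nothing, or a faint wash". That assumes all cells advance together. When a shared brake comes off, some cells probably get away ahead of the others, so a tissue with very little total signal can contain a few distinct positives.

Here the brake is Gal80ts, and the candidates are all the posterior cells. If my answer sheet says "blank", students who find real expression will dismiss it as dirt, and the rest will stop looking.

I'll write that two hours can already give single, well-separated HA-positive cells within the posterior compartment, without promising what fraction. Notch at this age is in endoplasmic reticulum puncta around the nucleus, so they shouldn't expect a honeycomb or label the dots as endosomes. They should focus through the whole cell height and compare with the anterior side, and I'll add a Calnexin stain for confirmation. A second group of larvae, returned to 18 °C for two hours, should let them see that the protein in such cells has moved on to the apical membrane.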